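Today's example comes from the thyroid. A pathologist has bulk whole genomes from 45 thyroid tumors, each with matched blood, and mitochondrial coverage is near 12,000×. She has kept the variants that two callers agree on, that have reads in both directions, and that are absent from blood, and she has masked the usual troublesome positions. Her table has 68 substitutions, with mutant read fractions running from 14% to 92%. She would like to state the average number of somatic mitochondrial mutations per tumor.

Can she simply divide? Before you answer, look at where the read fractions lie. A count like this becomes doubtful when many calls crowd between 1% and 5%. Systematic errors can reach those levels and survive deep coverage, a second caller, a matched normal and a strand filter, often showing up as too many T>G changes. Faced with such a table, you would count only above 5% unless the lower calls had the same substitution spectrum as the higher ones.

But her smallest fraction is 14%. Nothing in the table comes near the doubtful range, and a cutoff of 1% or 5% would leave her with exactly the same rows. She has no low calls to investigate.

So yes, she divides. Sixty-eight mutations over 45 tumors is about 1.5 per tumor. She keeps the tumors with no mutations in the denominator, shows how the counts vary among patients, and states her filters and the range of fractions observed. Then she can move on to asking which genes were hit.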